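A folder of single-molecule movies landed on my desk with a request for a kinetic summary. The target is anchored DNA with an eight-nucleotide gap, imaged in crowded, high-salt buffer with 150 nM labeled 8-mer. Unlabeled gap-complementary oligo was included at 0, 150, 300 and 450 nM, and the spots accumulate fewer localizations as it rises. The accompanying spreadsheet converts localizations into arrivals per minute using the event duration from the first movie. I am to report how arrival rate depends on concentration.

One event duration, measured without competitor, is being applied to the entire series. That assumes the unlabeled strand never affects a probe already bound. In a short gap, these concentrations can shorten dwell markedly with no toehold provided. Since localizations scale as frequency times duration, the spreadsheet would then exaggerate the drop in arrivals.

I need to go back to the traces and extract both quantities for each movie. I will fit the durations, allowing two exponentials and averaging their lifetimes by population. Plotting 1/τ against concentration C will show whether 1/τ = 1/τ₀ + kC is adequate. I expect a positive slope. Arrivals will come from directly counted events.

I will also request a parallel series with a one-base mismatch, which should suppress far less, along with shorter exposures to recover fleeting events and a last run without competitor to detect site loss.

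The effect has not appeared consistently across labs, so I must verify it here. Unchanged durations would vindicate the spreadsheet. Shorter ones would suggest displacement, although blocked rebinding too fast to resolve could look the same.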